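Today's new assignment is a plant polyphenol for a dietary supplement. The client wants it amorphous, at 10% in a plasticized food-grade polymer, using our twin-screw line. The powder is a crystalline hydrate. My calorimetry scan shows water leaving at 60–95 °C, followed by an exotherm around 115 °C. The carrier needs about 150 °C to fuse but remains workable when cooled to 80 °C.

I suspect that drying leaves this powder briefly disordered and that the exotherm marks its recrystallization. In a premix, I could lose that easily dissolved state before the carrier fused.

I'll therefore melt polymer and plasticizer upstream, cool the melt to a measured 85 °C, and add the hydrate from a second feeder immediately before a 90° kneading block. Everything downstream stays that cool.

This is untested for my material, so I'll process anhydrous powder the same way and compare both by polarized light microscopy.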